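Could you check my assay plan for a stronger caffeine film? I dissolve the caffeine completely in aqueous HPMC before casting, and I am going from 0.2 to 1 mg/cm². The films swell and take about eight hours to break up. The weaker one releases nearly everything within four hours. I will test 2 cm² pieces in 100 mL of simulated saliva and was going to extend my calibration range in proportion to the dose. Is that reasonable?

Higher loading can lower the mass released when amorphous particles of a poorly soluble drug supersaturate a persistent gel and, probably, precipitate within it. Your caffeine goes in dissolved and is readily soluble in water at these amounts, so that cause is absent.

Go ahead with proportional scaling and keep the HPMC. Complete release gives 1 mg/cm² × 2 cm² ÷ 100 mL, or 20 µg/mL, against 4 µg/mL for the weaker film. Standards from 0.5 to 25 µg/mL should serve. Run your usual time course and express release against assayed content.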